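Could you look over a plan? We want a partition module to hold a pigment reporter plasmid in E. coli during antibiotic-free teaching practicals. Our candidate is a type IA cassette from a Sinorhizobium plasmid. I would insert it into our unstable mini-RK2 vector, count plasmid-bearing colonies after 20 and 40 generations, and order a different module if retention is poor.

Compare it with the empty vector first, but don't replace it after one negative. In E. coli, the working RA3 cassette between lac operators looks inactive on mini-RK2 until backbone lacIq raises retention from about a tenth to roughly two thirds at 20 generations. That rescue is untested for your cassette. If your plain clone fails, flank the complete cassette with symmetric lac operators, add lacIq to the backbone, and repeat without IPTG beside the matching empty vector. Keep the module if either version clearly beats its control, and otherwise order another.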